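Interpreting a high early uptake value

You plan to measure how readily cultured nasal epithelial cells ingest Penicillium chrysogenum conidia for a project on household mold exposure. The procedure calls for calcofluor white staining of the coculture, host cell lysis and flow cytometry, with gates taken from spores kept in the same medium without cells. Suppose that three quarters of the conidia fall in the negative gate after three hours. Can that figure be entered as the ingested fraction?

Possible fault: The negative gate may contain external spores. With Aspergillus fumigatus on BEAS-2B bronchial cells in serum, most conidia score as negative before any uptake is visible, even against controls of matching age and medium. It is not established that Penicillium on nasal cells does the same, but your control lacks host cells and cannot rule it out.

Check: Prepare parallel three-hour cocultures.

1. Put one set through your flow procedure, starting with unlabeled conidia.
2. Give the other set conidia already stained with calcofluor.
3. Wash and fix this second set, then apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
4. Record confocal z-stacks from the top of the cells to the bottom, because a surface spore can appear internal in one slice.
5. Divide the spores lying within the cell boundary in three dimensions by all cell-associated spores.

A negative fraction well above this imaged fraction shows that the dye assay overcounts.

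Action: Leave the flow figure out of your uptake results, and use positional counts unless external spores stain reliably and the two methods agree.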